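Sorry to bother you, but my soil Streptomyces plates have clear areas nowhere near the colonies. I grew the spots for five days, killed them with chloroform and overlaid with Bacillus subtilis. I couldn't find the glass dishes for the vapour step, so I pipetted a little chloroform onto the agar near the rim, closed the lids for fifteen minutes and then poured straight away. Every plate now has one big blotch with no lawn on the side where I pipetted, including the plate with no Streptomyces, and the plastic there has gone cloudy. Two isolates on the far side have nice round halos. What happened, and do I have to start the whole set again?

The blotches are almost certainly from liquid chloroform, which lingered in the agar, killed the Bacillus and clouded the polystyrene. Your plate without Streptomyces shows they aren't antibiotic zones. You only need to repeat part of the set.

- The two halos are probably real if they're centred on colonies, with healthy lawn separating them from the blotch. Confirm them in the next run.
- Isolates in or near a blotch can't be scored and need repeating.
- Isolates with thick lawn right up to them are negative under these conditions.

Next time, invert each agar base over chloroform-soaked filter paper on glass or foil for fifteen minutes in a fume hood, then air it for thirty minutes before overlaying. Alternatively, skip the chloroform and place agar plugs from five-day cultures onto a freshly seeded lawn.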